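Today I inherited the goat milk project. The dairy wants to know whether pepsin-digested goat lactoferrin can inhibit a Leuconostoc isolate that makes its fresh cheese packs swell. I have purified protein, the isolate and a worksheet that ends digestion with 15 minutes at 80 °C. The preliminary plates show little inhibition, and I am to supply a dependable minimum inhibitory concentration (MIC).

If I simply repeat the worksheet, I may reproduce a preparation loss very precisely. A heat-stopped lactoferrin digest can be some twenty times weaker than one stopped with alkali. I cannot lean on lactoferricin's heat resistance, because other fragments may be doing the work. Support for that figure is slim, though, and goat protein against Leuconostoc could behave differently.

I will make three independent digests and halve each. One half gets the water bath. The other gets 1 M NaOH, dropwise with stirring, until pH 8.0 holds and the pepsin is inactivated. After matching salt and pH, I will freeze-dry everything unfractionated.

My plates need intact protein and an equally salty enzyme blank, and I need a gel to confirm digestion. I will score at least 50% inhibition throughout, counting concentration as starting protein.

If heated MIC divided by unheated MIC keeps reaching four, I will change the worksheet. A one-well shift will not persuade me. Any promising preparation must then prove itself in cheese.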